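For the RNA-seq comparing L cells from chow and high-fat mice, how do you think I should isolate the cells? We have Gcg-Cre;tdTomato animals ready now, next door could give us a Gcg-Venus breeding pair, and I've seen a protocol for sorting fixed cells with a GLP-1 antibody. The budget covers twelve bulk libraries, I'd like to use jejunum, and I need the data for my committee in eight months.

I'd sort live cells from the Gcg-Cre;tdTomato mice. Twelve weeks of diet leaves time for sequencing and analysis, whereas breeding a Venus cohort from one pair could use up most of your eight months. Venus better reports current Gcg expression, but I'd save it for validation. Fixed sorting gives poorer RNA, so it's the fallback if tomato proves unspecific within the epithelium.

First, stain jejunum from a spare adult for GLP-1, since tomato also marks cells that once expressed Gcg. BAC Gcg-Cre can label hormone-negative mesenchymal cells in villus cores too, so score those separately. If the epithelial overlap is good, start six mice per diet, matched for sex and age, with several cages each. Practise sorting while they feed, and recheck the overlap after high-fat feeding.

Take the same 10 cm of jejunum each time, release the epithelium with cold EDTA, and dissociate briefly in TrypLE with DNase and Y-27632. Sort DAPI-negative, CD45-negative, EpCAM-positive, tomato-positive singlets through a 100 micron nozzle straight into lysis buffer. The EDTA step and EpCAM gate keep labelled stroma out. Aim for a few thousand cells per mouse, and confirm Gcg enrichment and negligible Col1a1 and Acta2 by qPCR. Use a low-input kit such as SMART-Seq, with about 25 million reads per library.

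Sort both diets in every session, at the same time of day, so that batch can't masquerade as diet.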